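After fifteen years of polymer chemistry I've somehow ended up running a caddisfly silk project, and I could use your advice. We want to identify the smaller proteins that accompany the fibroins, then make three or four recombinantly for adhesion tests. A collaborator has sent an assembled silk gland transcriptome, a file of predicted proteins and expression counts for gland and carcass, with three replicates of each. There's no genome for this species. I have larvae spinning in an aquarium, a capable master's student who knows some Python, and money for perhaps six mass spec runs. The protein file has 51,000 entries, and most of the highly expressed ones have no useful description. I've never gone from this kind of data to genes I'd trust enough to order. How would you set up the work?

I'd let the silk itself choose the candidates. Use mass spectrometry to find what is in the fibre, rank those proteins by gland expression, and confirm the winners by PCR before ordering. Missing descriptions are normal for silk proteins.

Have your student build one table with each protein's length, completeness, SignalP prediction, composition, repeats and gland enrichment. Run DESeq2 on raw counts summed by gene, starting with cutoffs of tenfold enrichment and adjusted p below 0.05. Search against published caddisfly genomes and silk proteins to label the fibroins and spot fragments.

Meanwhile, give the larvae clean glass beads to build with, then collect, rinse and freeze fresh silk. Spend three runs on independent collections and one on silk taken from the gland lumen, keeping two in reserve. Run one sample first as a pilot. Ask the facility to extract in 8 M urea or SDS with reducing agent, and to digest the insoluble residue too. They should search all 51,000 entries plus contaminants at 1% false discovery rate, allowing serine phosphorylation. If coverage is poor, use the spare runs for a second protease such as chymotrypsin, or for more lumen material if crosslinking defeats extraction.

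Shortlist about ten proteins with a signal peptide, strong gland enrichment and at least two unique peptides in two silk samples. If a good candidate lacks only the signal peptide, its predicted start may be too early, which can make the signal look like a membrane helix. If the predictor Phobius shows a helix near the start, trim to the nearest methionine before it and rerun. Keep that start only if a signal peptide appears, and compare with related proteins, since a trimmed membrane anchor can also pass.

Amplify each whole coding region from gland cDNA and sequence it, because assemblers often collapse repeats or join unrelated pieces. Missing ends can be recovered with a PCR method called RACE. Allow about three months to get this far.

Then order three or four contrasting candidates, replacing the native signal peptide as your host requires. E. coli suits simple ones, while cysteine-rich or glycosylated proteins are better secreted from yeast or insect cells. Caddisfly silk relies heavily on phosphoserine binding calcium, and ordinary E. coli won't add those phosphates, so check the modifications before choosing a host. Test adhesion underwater, with and without calcium.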